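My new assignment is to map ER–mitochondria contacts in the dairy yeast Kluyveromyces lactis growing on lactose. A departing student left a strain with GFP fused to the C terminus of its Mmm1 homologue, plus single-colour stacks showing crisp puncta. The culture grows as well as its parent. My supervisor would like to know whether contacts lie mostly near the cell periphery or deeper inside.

Before plotting positions, I need to establish what these puncta are. In Saccharomyces cerevisiae, about a fourth of cells with C-terminally tagged Mmm1 have foci that are off the mitochondria and without detectable ERMES partners, despite ordinary growth and average counts. I do not know whether K. lactis behaves alike. If it does, my map would mix contacts with clusters elsewhere on the ER, where Mmm1 is anchored.

I'll fuse the fluorophore to the C terminus of chromosomal Mdm34 and label the mitochondrial matrix in another colour. Then I'll section whole cells optically every 0.2–0.3 µm and map only puncta touching or adjoining mitochondria within a section. Puncta shared by two subunits can calibrate the allowed gap.

I'll also add the matrix label, and a second subunit if possible, to the inherited strain. That lets me verify its puncta individually and report how many fail, as fractions of both puncta and cells. Until then I have a map of Mmm1 foci, and keeping only the brightest would not validate it.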